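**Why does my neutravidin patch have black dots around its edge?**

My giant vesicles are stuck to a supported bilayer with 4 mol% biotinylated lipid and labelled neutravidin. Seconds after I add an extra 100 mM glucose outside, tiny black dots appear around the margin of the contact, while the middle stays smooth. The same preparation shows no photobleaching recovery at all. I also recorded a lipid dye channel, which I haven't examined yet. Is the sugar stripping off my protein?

**Best answer:** The protein has probably moved aside with its bonds intact. Water blisters stretch bonds and drive them far harder than the thermal motion that bleaching tests. Crowding makes the blisters small and peripheral, but they still clear out the linker.

Check that the dots match domes in your lipid channel. Then total the background-subtracted neutravidin signal over the adhered area as they open, following the expanding outline. A constant sum supports displacement, while loss beyond photobleaching suggests breakage. Do check, since evidence for conservation is limited, and use early frames because bonds may break later.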